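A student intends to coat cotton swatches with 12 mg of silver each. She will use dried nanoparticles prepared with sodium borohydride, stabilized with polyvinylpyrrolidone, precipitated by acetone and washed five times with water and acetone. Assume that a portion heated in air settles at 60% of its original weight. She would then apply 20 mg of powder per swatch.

**Would each swatch get 12 mg of silver?**

No, it would get less. Silver powder prepared this way keeps sodium borate despite washing. The salt does not burn, making 60% an upper limit.

**How can she detect the salt?**

She should match low-angle X-ray diffraction peaks against tincalconite and borax, both sodium borates. Noncrystalline salt will not show.

**What should set the dose?**

Whatever the pattern shows, she should dissolve weighed powder in nitric acid, determine its silver fraction by atomic absorption, and apply 12 mg divided by that fraction.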